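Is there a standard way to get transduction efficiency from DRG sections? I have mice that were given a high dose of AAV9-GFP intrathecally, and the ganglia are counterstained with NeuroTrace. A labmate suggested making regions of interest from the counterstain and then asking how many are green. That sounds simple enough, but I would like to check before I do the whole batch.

Drawing regions on NeuroTrace is standard, but after such dosing it can miss intensely green neurons that no longer take the stain, lowering your estimate. It also ignores neurons already replaced by satellite cell nodules.

Make your regions blind, then inspect unsaturated GFP for leftover positive neurons with clear nuclei. Per mouse, report (green regions + leftovers)/(all regions + leftovers) next to the uncorrected fraction. This fix isn't validated, and the gap may be slight. Have adjacent H&E sections scored blind for nodules and mononuclear cells, and if there is damage, write "percent of surviving neurons."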